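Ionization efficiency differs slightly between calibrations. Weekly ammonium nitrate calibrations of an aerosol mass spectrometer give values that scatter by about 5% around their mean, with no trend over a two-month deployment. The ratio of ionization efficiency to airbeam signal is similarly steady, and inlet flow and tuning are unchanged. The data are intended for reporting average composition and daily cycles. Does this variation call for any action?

No action is needed. Scatter of about 5% is normal repeatability for ammonium nitrate calibrations, reflecting small differences in particle counting, size selection and the calibration aerosol. With no trend, a steady ratio of ionization efficiency to airbeam, and unchanged flow and tuning, the instrument has been stable.

Use the mean ratio of ionization efficiency to airbeam for the whole deployment, with the usual airbeam correction tied to a matching reference value. Applying each weekly result separately would turn calibration noise into artificial steps in the time series.

The scatter is also too small to affect the intended results. Ionization efficiency scales all species together, so it cancels out of mass fractions, and a single campaign value leaves the shapes of the daily cycles unchanged. For absolute concentrations, 5% is minor beside the roughly 35% overall uncertainty usually quoted for the AMS, much of which comes from collection efficiency.

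In the methods, report the number of calibrations, their mean and standard deviation, and that one campaign-average value was applied.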